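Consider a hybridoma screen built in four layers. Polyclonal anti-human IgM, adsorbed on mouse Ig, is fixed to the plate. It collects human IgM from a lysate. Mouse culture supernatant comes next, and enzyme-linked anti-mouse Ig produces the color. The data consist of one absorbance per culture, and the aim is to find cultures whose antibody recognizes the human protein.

The usual rule calls anything well above the medium blank a hit, but this assumes that mouse antibody can stay only by binding antigen. Adsorption with mostly IgG can spare capture antibodies that recognize mouse μ chains. Roughly, then:

Signal = background + G + M + X.

Here G and M come from mouse IgG and IgM bound to captured material, and X comes from mouse IgM held by the coat. X requires no antigen specificity. It is absent from medium and IgG controls, so subtracting them leaves it intact.

To isolate G, develop a parallel plate with protein G-HRP, which sees neither M nor X. Protein G would add a new term by binding intact goat capture antibody, so that plate must carry F(ab')2 fragments.

Select lysate-dependent wells positive on both plates, then confirm them on purified antigen. Isotype wells positive only with anti-mouse Ig, since protein G can underread G. To measure M without X, coat antigen directly.

X varies by antiserum and is sparsely documented, so measure it using irrelevant mouse IgM without lysate.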